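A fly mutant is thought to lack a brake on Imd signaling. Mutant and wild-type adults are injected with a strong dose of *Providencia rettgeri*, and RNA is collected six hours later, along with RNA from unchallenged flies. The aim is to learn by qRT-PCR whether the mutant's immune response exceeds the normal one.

Start with what sets a transcript's abundance. Imd activates Relish, Relish drives transcription, and output has an upper limit. Removing a brake shows only if the transcript can still rise. Under this challenge, Diptericins can remain at wild-type levels despite a lost regulator, possibly because they have reached that limit, though this is unproven.

Next, infection also activates Toll. A repressor of Relish-only transcription, such as Pickle, may leave jointly driven genes unchanged. Thus *Defensin* reveals Pickle loss with *Listeria*, where it needs only Imd, but misses it with *P. rettgeri*, where it needs both pathways.

It follows that the readout should have room to rise and depend on Imd alone under your stimulus. Here, choose *Attacin D* (*AttD*). Calculate ΔCt = Ct(*AttD*) − Ct(reference), subtract the infected wild-type mean to obtain ΔΔCt, and report 2^(−ΔΔCt).

Results differ among laboratories, so verify that a *pirk* mutant exceeds wild type. For another stimulus, check that induction disappears in *Relish* mutants and persists in *spätzle* mutants.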